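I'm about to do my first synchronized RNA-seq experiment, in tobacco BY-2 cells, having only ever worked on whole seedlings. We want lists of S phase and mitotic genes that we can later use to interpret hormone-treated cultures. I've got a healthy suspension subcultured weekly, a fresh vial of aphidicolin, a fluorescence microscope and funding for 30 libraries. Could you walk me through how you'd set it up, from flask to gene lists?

I'd run three independent aphidicolin releases with ten libraries each, after a microscopy-only pilot to establish timing.

1. Transfer 10 mL of seven-day culture into 95 mL of fresh medium with 5 mg/L aphidicolin. Shake for 24 hours at 27°C and 130 rpm in darkness.

2. Wash with a liter of sterile 3% sucrose over fine nylon mesh for about 15 minutes, keeping the cells wet, then resuspend in the original volume of fresh medium. Poor washing ruins synchrony.

3. Score 500 fixed, DAPI-stained cells hourly. Aim for at least 40% mitosis, usually at 8 to 10 hours.

4. Harvest around 1, 2, 4, 6, 8, 10, 12 and 14 hours. Filter and snap-freeze about 100 mg, then extract as for seedlings.

5. Include DMSO-treated, washed log-phase controls at 2 and 8 hours to flag handling responses.

6. Sequence 25 to 30 million paired reads per stranded poly(A) library, and test for time effects in DESeq2, including replicate in the model.

7. Keep genes tracking histone H4 for S phase or CYCB1 for mitosis, dropping those induced by washing or DNA damage, which aphidicolin causes.

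For sharper mitotic synchrony, add a propyzamide block after release. In your hormone experiments, check scores against EdU labeling and mitotic counts before trusting them.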